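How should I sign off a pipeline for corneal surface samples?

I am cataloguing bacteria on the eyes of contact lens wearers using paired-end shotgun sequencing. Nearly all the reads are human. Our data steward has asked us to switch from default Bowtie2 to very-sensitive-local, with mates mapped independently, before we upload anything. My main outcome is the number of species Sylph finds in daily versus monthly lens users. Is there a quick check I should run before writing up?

Most people would spike in simulated microbial reads, confirm that they survive, and perhaps check Bray-Curtis dissimilarity before and after the change. Such checks can look excellent while richness collapses. Simulated viral reads usually pass this filter almost untouched, and Bray-Curtis is driven by abundant organisms, whereas the species that vanish are mostly rare.

In nasal samples, your new settings can cost about two-thirds of Sylph's species calls, even after earlier cleaning. The evidence covers one body site and one profiler, so find out what happens in eyes.

1. Preserve the input reads in controlled storage.

2. Filter every sample against T2T-CHM13 in two ways: default end-to-end, and `--very-sensitive-local` with mates unpaired. In both, drop the pair if either mate aligns.

3. Run Sylph identically on both outputs. Work out 1 − (sensitive count / default count) for each sample. This is the check that matters most. Look at Shannon diversity and evenness too, as the former may fall while the latter rises.

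4. Find the consistently depleted species with a mixed model, taking filter as a fixed effect and sample as a random effect.

5. Compare estimated average nucleotide identity for several surviving species. A fall hints that bacterial reads were removed, and a rise hints that human interference was removed. This is only a heuristic. Include low-GC genomes, which may suffer more.

6. For lost species you care about, map the discarded reads to both their genomes and the human genome. Full-length bacterial matches scattered across the genome point to real loss. Better human matches point to a false call.

7. Publish both counts and test the lens comparison under each, since neither is known to be right. Refilter any public comparison data to match.

8. Upload the sensitive version. Finding no human reads on rerunning the same filter is circular, so do not claim that it proves anonymity.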